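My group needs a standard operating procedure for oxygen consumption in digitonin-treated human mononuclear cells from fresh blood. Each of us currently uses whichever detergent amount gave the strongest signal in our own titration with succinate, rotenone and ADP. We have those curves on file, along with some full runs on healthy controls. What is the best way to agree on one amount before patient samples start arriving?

Let the full runs decide, by comparing respiration after ADP (P) with respiration after FCCP (E). These should nearly coincide in healthy PBMCs. Your present doses probably leave E short of P, because the biphasic titration gives its strongest signal when digitonin is already excessive.

Divide a control preparation among chambers at 5 million cells/mL or more, assigning each a dose from 2 to 6 µg per million. Deliver it alongside pyruvate and malate. About 15 minutes later, supply ADP, glutamate and succinate to reach P, and then titrate FCCP to reach E. Avoid oligomycin and FCCP overshoot, since either can lower E. Subtract the rate left after rotenone and antimycin A.

Standardize on the dose giving high, nearly equal rates. If P lags, suspect too little detergent. If E lags, or both sink, use less. The supporting data are thin, so verify the choice on further controls and with every new lot.

Disease can truly limit phosphorylation, so retest an unusual patient sample at neighboring doses without forcing its ratio to 1.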